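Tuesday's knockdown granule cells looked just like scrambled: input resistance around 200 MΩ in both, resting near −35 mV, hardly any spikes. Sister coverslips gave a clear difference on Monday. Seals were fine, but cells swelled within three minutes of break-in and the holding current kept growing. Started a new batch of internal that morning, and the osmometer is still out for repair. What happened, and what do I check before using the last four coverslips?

The new internal is the likeliest culprit, probably because it is hyperosmotic. That would explain swelling after break-in and a growing leak large enough to hide the knockdown, so exclude Tuesday's recordings. Before using the last coverslips, check these in order:

- Go through the recipe and weighing notes for a wrong stock, salt form or final volume. Borrow an osmometer and aim for about 10 to 20 mOsm below the bath, typically 285 to 295.
- Check that the pH is 7.2 to 7.3, and that ATP and EGTA went in, since omitting them can hasten deterioration.
- Measure the bath too, or remake it. A dilute bath would also swell unpatched cells, while unhealthy cultures would usually look poor before break-in.

The quickest test is to patch spare or untransduced cells with Monday's internal, or a labmate's proven aliquot, and then the new batch in the same bath. If only the new batch fails, discard it. If both fail, look at the bath and cultures.

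If you have no spare cells, use proven or freshly remade and measured internal on one scrambled coverslip. Move on to the knockdowns once cells hold for ten minutes with Monday's resting potential and input resistance.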